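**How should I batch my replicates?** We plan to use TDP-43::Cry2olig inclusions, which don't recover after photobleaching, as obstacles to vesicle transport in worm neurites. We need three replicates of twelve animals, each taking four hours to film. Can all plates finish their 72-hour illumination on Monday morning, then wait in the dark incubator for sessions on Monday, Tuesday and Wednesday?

**Best answer:** You're extending a short test's negative result across days. Anything that responds slowly looks unresponsive when scored early. Certain marrow progenitors, for instance, seem unproductive at one week but supply dendritic cells in the third, probably after passing through intermediate stages.

Photobleaching is your early score, and it misses gradual clearance. Later replicates may lack obstacles, diluting any transport effect.

These inclusions can stay immobile for six dark hours yet dissolve at around twelve, with fluorescence eventually mostly nuclear. Results aren't uniform across labs, so check separate cohorts at 0, 1, 6, 12, 16 and 24 hours. Until then, stagger illumination to end just before each session, finish within six hours, and confirm inclusions in siblings at filming time.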